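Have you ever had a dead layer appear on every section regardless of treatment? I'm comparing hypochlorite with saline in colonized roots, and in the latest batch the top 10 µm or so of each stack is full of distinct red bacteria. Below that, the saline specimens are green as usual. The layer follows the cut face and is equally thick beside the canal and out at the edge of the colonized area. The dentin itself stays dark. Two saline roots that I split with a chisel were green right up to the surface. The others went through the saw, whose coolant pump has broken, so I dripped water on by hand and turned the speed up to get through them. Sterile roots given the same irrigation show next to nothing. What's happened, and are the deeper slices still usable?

The saw almost certainly killed those bacteria, through heat and perhaps drying from high speed with little coolant. The layer follows the cut, and your chisel-split roots lack it.

The deeper slices are probably usable. Plot red fraction against depth in the sawn saline roots, find where it levels off and add a margin, probably excluding 15 to 20 µm in total. If the remainder matches the split controls at the same depth, analyze that window in every group and report the exclusion. If it stays redder or the signal is too weak, repeat the batch.

Until the pump is fixed, split the roots, ideally cutting guide grooves before inoculation. Afterward, saw slowly with full coolant and check one sawn saline root against a split one.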